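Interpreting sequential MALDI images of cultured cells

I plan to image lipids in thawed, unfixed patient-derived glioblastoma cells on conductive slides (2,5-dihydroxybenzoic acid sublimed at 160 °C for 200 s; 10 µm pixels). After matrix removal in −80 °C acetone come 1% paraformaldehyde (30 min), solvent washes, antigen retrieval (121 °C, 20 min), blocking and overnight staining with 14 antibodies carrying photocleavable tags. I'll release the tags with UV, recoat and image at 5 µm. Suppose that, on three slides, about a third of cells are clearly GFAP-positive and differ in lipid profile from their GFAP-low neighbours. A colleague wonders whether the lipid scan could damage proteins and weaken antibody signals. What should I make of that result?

You can take it as good evidence that your culture contains a GFAP-positive subpopulation, about a third of the cells, with a distinct lipid profile.

For damage from the lipid scan to explain this, it would have to remove GFAP signal from some cells while sparing their immediate neighbours, and do so on all three slides. Yet neighbouring cells receive the same coating, laser raster and washes. The 160 °C applies to the matrix source, while the slide stays much cooler, and the matrix absorbs most of the laser energy. GFAP is also an abundant, poorly soluble filament protein, and the clearly positive cells show that its epitope survived the whole procedure. Some general signal loss is possible, and might put a few borderline cells below threshold, but it would not create two populations. The lipid spectra were collected first, so the staining steps cannot have altered them.

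Go on to identify the lipids that separate the groups, and use the other 13 markers to see whether the GFAP-positive cells fit an astrocyte-like state.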